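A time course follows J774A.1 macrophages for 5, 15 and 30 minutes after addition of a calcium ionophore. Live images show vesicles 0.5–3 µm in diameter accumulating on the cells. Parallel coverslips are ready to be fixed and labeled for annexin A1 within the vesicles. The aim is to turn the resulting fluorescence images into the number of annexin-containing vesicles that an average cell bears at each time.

To be counted, a vesicle must both survive processing and admit antibody. Let N be the original number of annexin-containing vesicles per cell, r the fraction retained, and a the fraction of those survivors that stain. The observed count is C = N × r × a.

Detergent raises a but lowers r. Routine 0.1% Triton X-100 sacrifices retention, because fixed vesicles remain much more fragile than their parent cells. A mixture of merely 0.01% SDS and 0.004% Triton can already detach them. The procedure must therefore supply just enough detergent for access, with minimal agitation.

1. Fix with 4% paraformaldehyde in PBS for 45 minutes at 37 °C. Rinse gently and count vesicles per cell by transmitted light.
2. Add 150 µL of 0.1% SDS and 60 µL of 0.1% Triton to 9.79 mL of PBS, yielding 0.0015% SDS and 0.0006% Triton.
3. Apply this for 8 minutes at room temperature, followed by a single gentle PBS wash.
4. Block with 5% serum, then incubate for an hour each in primary and secondary antibody. Exclude detergent from these solutions and their washes.
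5. Counterstain with DAPI and acquire confocal z-stacks. Obtain C from labeled vesicles exceeding 0.5 µm, rejecting any with nuclear fragments.
6. Repeat the transmitted-light count and divide it by the first to estimate r.

Since neither fraction exceeds one, C is a lower bound on N. Even with careful handling, r may be near one half. Treat all time points alike, and record the proportion of cells with vesicles, because cells do not secrete in step.

Support for these concentrations is narrow, and a cannot be assumed to equal one. If labeling is faint, increase the detergents slightly, staying well short of the detaching mixture. Stop at the lowest level that gives internal signal above isotype and no-detergent controls.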